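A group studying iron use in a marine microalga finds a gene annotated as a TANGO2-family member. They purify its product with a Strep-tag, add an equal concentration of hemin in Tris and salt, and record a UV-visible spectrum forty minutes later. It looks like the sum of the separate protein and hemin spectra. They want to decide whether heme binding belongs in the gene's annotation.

**1. What does the spectrum establish?**

It shows only that no new Soret peak formed in forty minutes without reductant. Hemin is ferric, and proteins of this family can need longer than four hours to produce the peak with it. Dithiothreitol (DTT) can shorten the wait and increase the signal. A rapid titration would be just as likely to miss binding.

**2. What experiment should come next?**

Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl. Keep the Strep-tagged construct, because His-tags can coordinate heme. Make matched reactions with and without 5 mM fresh DTT, then add 10 µM hemin freshly dissolved in DMSO. Start protein-only and hemin-only controls for both conditions simultaneously, since DTT can change heme by itself.

Hold all tubes at 20 °C away from light. Record 300–600 nm spectra at once, after 30 minutes, and hourly for six hours. Subtract both buffer-corrected controls from each mixture and plot the signal near 412 nm against time.

If a peak develops, take its plateau as the incubation time. Incubate separate tubes with 0–30 µM hemin for that long under the better condition. Saturation around 10 µM points to 1:1 binding. Obtain an apparent Kd from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H, and S = P + H + Kd.

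**3. How far can the outcome be trusted?**

A positive result needs comparison with an identically incubated nonbinding protein or folded binding-site mutant, plus independent support such as tryptophan quenching corrected for heme absorbance. Knowledge of the timing depends mainly on one bacterial homolog, so the algal time course should guide decisions. The best reductant is also unsettled, so try sodium dithionite anaerobically if DTT fails or oxidation state matters. Improvement with DTT does not prove a preference for ferrous heme, because DTT may reduce cysteines or coordinate iron. Slow binding alone also cannot show that the protein transports heme in the alga.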